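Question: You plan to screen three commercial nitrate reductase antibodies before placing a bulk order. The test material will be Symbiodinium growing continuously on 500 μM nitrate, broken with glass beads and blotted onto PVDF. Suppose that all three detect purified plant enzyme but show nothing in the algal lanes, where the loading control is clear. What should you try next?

Model answer: The test sample is presumed positive only because the cells need the protein. Need is a poor guide to quantity, as cells with a constant food supply may manage on traces of an enzyme. That explanation is unproven here, but if the extract holds too little target, good and bad antibodies will look alike, and a useful product could be rejected.

Symbiodinium growing steadily on nitrate often gives no band, so these blanks would establish neither antibody failure nor a lack of nitrate reduction. Change the sample first. Starve at least three exponential cultures of nitrogen for four days, keep a baseline, then supply 500 μM nitrate in the light, with no ammonium. Collect cells after three and six hours and repeat the screen. Choose an antibody that shows an induced band near 110 kDa, and confirm the band by peptide competition or mass spectrometry before ordering.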